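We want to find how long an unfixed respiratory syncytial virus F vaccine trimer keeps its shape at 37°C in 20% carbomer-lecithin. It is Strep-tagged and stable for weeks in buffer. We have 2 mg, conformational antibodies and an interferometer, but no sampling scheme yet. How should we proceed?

Your evidence of stability comes from one medium, and the waiting will happen in another. How quickly a sample changes depends on its surroundings. Platelet counts hold steady for hours on a mixer in EDTA, yet fall in citrate as the platelets clump.

A schedule based on buffer could thus miss your protein's whole decline. I only suspect this for F, but thermostable, unfixed HIV Env can lose all detectable binding within three days in this warm adjuvant, while keeping about half for a week in saponin complexes. Its apex and CD4-binding site go together, for reasons unknown.

Pilot 0, 2, 6, 12, 24, 48 and 72 hours beside a buffer control. Run native gels, and compare a trimer-specific antibody and one that also binds monomers with their own starting responses.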